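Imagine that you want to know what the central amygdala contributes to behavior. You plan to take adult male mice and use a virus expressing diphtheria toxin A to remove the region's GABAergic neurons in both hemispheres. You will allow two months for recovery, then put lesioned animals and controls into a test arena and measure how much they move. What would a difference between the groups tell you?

Most of us would assign the difference to the missing neurons' normal job, but that overlooks an illness the lesion creates. By two months, just about all these mice have epilepsy, apparently through disinhibition of the posterior basolateral amygdala. By four months, more than one in three will have died. They seize especially in new places, and you have just put them in one. Your motionless mouse could be having a seizure or recovering from it.

So, before you interpret anything, film both groups as you move them into fresh cages. Have a blinded observer use the modified Racine scale, looking for facial movements, head nodding, forelimb clonus, rearing with clonus, and falls. Go back over any unexplained deaths.

If you see seizure signs, or immobility you can't explain, I'd start with synchronized video and EEG in some mice from each group, during the arena test and the transfer into it. Analyze movement with seizures and recovery included, then excluded. And if your mice seize, report that you measured the effects of an epilepsy-causing ablation.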